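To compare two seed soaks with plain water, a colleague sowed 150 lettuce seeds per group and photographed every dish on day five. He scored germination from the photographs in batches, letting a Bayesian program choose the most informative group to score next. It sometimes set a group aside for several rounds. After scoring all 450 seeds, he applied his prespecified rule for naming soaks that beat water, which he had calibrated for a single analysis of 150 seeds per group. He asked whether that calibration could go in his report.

It can. Setting groups aside by expected loss can inflate familywise error when their early estimates stand as final, probably because a lucky start goes uncorrected. Such designs need a larger first stage before any stopping threshold is tuned. Here, however, every seed was scored before the decision. The program changed only the order of reading, so the final counts and posteriors are exactly those of the design he calibrated. He should report his decision with the single-analysis error rate and power, as he intended.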